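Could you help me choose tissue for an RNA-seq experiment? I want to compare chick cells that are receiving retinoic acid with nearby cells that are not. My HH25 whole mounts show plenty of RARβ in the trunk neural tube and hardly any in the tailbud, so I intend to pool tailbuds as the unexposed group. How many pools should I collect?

Settle the groups before counting pools, because those tailbuds are probably responding to retinoic acid. RARβ underreports there, however well it stains the trunk.

Stain sibling embryos for Crabp2, a target with DR1/DR2 response elements instead of RARβ's DR5. Also culture HH19-22 tailbuds for 24 hours in vehicle or 5 µM RAR and RXR antagonists, developing their Crabp2 stains side by side. If blockade lowers the signal, treat the stained tailbud regions as responding and drop the label "unexposed". Sequencing antagonist-treated against vehicle-treated tailbuds would then address your question more directly.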